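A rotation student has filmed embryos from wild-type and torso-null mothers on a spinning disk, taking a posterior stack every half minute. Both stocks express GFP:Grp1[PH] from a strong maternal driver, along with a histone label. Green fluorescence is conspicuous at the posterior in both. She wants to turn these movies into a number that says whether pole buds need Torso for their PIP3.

Abundant Grp1 sensor can remain polar, and even spread, without Torso, conceivably by binding other lipids. Roughly, then, rim brightness is M = C(1 + kP + B), where C is cytoplasmic brightness, kP reflects PIP3 and B is other enrichment. Regional brightness also grows with labeled area, so it can rise while P falls.

Dividing each bud's mean rim by its mean cytoplasm removes C and avoids counting area. B remains, so M/C is only relative.

Average per embryo, plot mitosis-aligned curves, and test at cycle 10 metaphase, since earlier frames may look alike. Confirm this thinly supported timing independently.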